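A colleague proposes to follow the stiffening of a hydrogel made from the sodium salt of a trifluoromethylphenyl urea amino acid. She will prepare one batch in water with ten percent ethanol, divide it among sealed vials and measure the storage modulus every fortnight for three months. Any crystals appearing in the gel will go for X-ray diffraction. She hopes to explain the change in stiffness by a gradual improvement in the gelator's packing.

The rheology schedule is sensible, but the interpretation requires the molecule to stay the same for three months. A salt of this family undergoes conversion of its aryl CF₃ to COOH during weeks of crystallisation from aqueous ethanol. It does not follow that her gelator will, yet the resemblance is too close to ignore. A modulus cannot distinguish better packing from the arrival of a new compound, and a disorder model could conceal that compound in the crystal structure. I recommend these additions.

1. Reserve some dry starting solid, and check the purity of any stored solution used to make the gel.
2. At every rheology time point, dissolve a portion of a matching gel and compare it with the solid by high-resolution negative electrospray mass spectrometry. A new ion 23.998 Da below the parent signals COOH in place of CF₃.
3. If crystals form, retain the surrounding liquid and analyse it separately from a washed crystal. They can differ in composition, so use the crystal's result for refinement.
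4. If the crystal contains product, omit the group's terminal atoms and try a carboxyl model against the difference map. Carboxyl gives two peaks about 123° apart around a planar carbon, with bonds near 1.21 and 1.31 Å for an acid or 1.25 Å each for a carboxylate. CF₃ gives three peaks about 106° apart at 1.33 Å, or a ring when disordered.
5. Reconsider protonation and charge balance after placing oxygens. Reserve split fluorines for crystals shown to retain CF₃.
6. If she needs the parent's structure, rapid growth from fresh solid in dry solvent might deliver it. Those crystals need their own mass check.

She should go ahead with the mass measurements included, and treat any time point showing the lighter ion as a gel of altered composition.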